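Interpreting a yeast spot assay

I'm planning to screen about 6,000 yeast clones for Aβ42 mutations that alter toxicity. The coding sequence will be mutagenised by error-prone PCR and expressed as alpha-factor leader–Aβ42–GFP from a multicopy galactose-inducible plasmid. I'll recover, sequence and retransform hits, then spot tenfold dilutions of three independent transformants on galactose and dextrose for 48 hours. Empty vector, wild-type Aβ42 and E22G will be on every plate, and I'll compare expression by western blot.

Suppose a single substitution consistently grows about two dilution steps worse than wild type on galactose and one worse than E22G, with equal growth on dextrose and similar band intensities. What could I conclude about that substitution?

The first question is whether the growth defect belongs to the substitution. A screen of 6,000 clones will turn up host mutations, including ones that impair galactose use and therefore look normal on dextrose. Recovering the plasmid and retransforming fresh cells leaves those behind. A second change in the plasmid backbone could travel with the hit, but mutagenesis is directed at the sequenced coding region, so this is unlikely.

Dosage is the next concern, since multicopy plasmids vary in number and overloading the secretory pathway can itself slow growth. To explain the result, the variant would need consistently higher expression than both comparators. Independent transformants make chance copy number differences implausible, and similar bands argue against a large expression difference. A western blot could miss a modest one, but that is a weak explanation for a reproducible shift of two tenfold dilution steps.

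Finally, the protein is a fusion that passes through the secretory pathway. A substitution could alter leader processing, trafficking, membrane interaction or aggregation. The leader and GFP are shared by all three Aβ constructs, so their general burden cannot account for the ranking. Effects specific to the variant would be routes to greater toxicity, which limits claims about mechanism while leaving the phenotype intact.

The supported conclusion is that the substitution makes the Aβ42 fusion more toxic to yeast than either wild type or E22G under these conditions, without an evident increase in protein abundance. The defect depends on induction and corresponds to roughly a hundredfold difference in spotting endpoint from wild type and tenfold from E22G. Those figures are semiquantitative and combine slower growth with any loss of viability, so they are not fold changes in molecular toxicity. Increased oligomer formation, neuronal toxicity and disease relevance would each need separate evidence.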